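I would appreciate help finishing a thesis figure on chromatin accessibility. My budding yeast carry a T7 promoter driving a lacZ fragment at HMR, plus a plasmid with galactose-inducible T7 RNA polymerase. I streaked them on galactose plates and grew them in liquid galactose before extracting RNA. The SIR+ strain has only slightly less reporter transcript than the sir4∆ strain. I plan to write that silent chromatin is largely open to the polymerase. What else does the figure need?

It needs an early time course before you draw that conclusion. Sustained polymerase exposure lets transcription escape silencing, which can hide a very strong initial block.

Return to stocks that have never seen galactose and grow them in 2% raffinose to OD600 0.7. Collect a baseline, induce with 2% galactose, and harvest after 0.5, 1, 2, 4 and 8 hours. Plot normalized lacZ RNA in sir4∆ divided by that in SIR+ against time. Feature the point where sir4∆ has risen strongly while SIR+ has barely moved, probably two hours, and state that time.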